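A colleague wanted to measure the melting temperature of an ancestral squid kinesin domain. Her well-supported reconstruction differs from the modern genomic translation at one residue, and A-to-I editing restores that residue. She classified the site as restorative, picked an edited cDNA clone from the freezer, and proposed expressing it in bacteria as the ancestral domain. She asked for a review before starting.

Her choice is sound. Restoration misleads when taken as proof that editing merely compensates, since it shows only that G was once tolerated. Testing that claim means bounding the G-preferring sites and counting their substitutions, then checking species sampling and ancestral editing calls because labs' findings conflict.

She needs only a protein identical to the reconstruction, and the edited clone encodes it whatever the reason editing persists. She should sequence the insert to exclude additional edits, express it, and measure melting as planned.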